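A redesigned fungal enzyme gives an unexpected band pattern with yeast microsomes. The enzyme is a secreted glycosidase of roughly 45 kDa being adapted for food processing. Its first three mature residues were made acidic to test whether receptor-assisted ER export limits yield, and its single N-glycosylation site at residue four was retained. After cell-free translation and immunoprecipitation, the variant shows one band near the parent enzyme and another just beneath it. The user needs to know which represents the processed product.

The usual approach is to pick the band nearest the parent and assume that an intact sequon is occupied. However, that band may be untranslocated precursor carried along with the membranes. A signal peptide adds about 0.11 kDa per residue, enough to imitate a 2–3 kDa glycan. The lower band may be the real product, because acidic residues between the cleavage site and a close sequon can block glycosylation while leaving cleavage normal. The parent can be glycosylated even with a functional receptor-binding motif in that space.

1. Build matched references, on which the diagnosis chiefly depends. Reference A is the parent with glutamine replacing the acceptor asparagine. Reference B is A with the acidic substitution. Reference C is A with a mutation that blocks cleavage.

2. Translate the parent, variant and references with microsomes. Compare aliquots with and without proteinase K, and disregard unprotected bands.

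3. Load adjacent lanes and continue electrophoresis until the 17 or 26 kDa marker has run off.

4. Locate the protected variant. Alignment with A and B, below the parent, indicates cleavage without glycosylation. A position above B indicates a glycan. When A and B differ, compare B with C to judge whether it kept its signal peptide or migrates differently because of charge.

5. Treat with Endo H. Expect the parent to descend to roughly the position of an unglycosylated variant, which will not shift. A variant that shifts down was glycosylated.

6. If the glycan is absent, establish that A still binds the receptor and is secreted. Then use A against B to test the motif. Comparing the original pair would mix two changes, and removing a neighboring glycosylation site can itself increase receptor crosslinking.

Support for this effect is limited, its mechanism is untested, and laboratories have had mixed results. Some acidic variants retain their glycan. Run these controls for your enzyme, and repeat the check in intact yeast before interpreting yields.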